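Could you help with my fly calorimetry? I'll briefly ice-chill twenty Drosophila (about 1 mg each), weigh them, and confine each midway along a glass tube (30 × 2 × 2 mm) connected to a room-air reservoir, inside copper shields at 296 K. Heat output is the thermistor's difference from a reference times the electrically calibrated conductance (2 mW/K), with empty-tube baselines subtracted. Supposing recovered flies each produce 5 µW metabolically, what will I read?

Let's begin with the simple conversion: 5 µW divided by 2 mW/K gives a rise of 2.5 mK. But our thermistor senses net heat, and a fly also evaporates water through its cuticle and spiracles. Neither the electrical calibration nor the empty tube includes that loss.

Evaporation costs about 2.4 mJ per microgram, so each µg/h removes about 0.68 µW. Only about 7 µg/h, less than 1% of body mass per hour, would cancel the entire metabolic signal. As a rough estimate, a fly in moderately dry room air loses 10 to 30 µg/h, which means 7 to 20 µW of cooling.

Could the narrow tube protect us by becoming humid? We have a 4 mm² cross-section, a 15 mm path and a vapour diffusivity of about 25 mm²/s. At 50% relative humidity, diffusion through even one end could carry roughly 240 µg/h before the air around the fly saturated. Vapour therefore escapes easily, taking its latent heat away, unless the reservoir itself becomes nearly saturated. That same easy diffusion keeps oxygen plentiful.

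Chilling could leave a cold fly or some condensation, but a milligram equilibrates quickly and surface moisture should dry off during recovery. Water loss from the animal continues throughout.

So we should expect a reading well below 5 µW, and probably a negative one: roughly −2 to −15 µW, or 1 to 8 mK below the reference, depending on humidity and activity. To measure metabolism, we should bring the reservoir close to saturation at the shield temperature, avoiding condensation and keeping liquid water away from the sensing region, then repeat the baselines. The reading should approach +2.5 mK as evaporation falls. Alternatively, we can measure water loss during the recording and add its latent heat back.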